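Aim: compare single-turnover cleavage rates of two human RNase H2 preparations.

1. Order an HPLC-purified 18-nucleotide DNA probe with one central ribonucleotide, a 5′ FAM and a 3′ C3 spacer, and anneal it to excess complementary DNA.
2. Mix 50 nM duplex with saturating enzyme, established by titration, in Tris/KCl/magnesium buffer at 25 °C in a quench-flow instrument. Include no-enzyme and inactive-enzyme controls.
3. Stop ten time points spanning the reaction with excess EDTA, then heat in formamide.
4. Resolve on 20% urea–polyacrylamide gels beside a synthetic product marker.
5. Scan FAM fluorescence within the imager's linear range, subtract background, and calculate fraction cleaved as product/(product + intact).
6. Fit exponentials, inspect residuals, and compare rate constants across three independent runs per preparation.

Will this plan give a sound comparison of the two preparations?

Two enzyme preparations can differ in active fraction, so I first ask whether that could masquerade as a difference in cleavage rate. Under single-turnover conditions, with saturation established by titration, essentially every duplex is bound and adding enzyme no longer speeds the reaction. Errors in protein concentration should therefore matter little, as should slow product release. Inactive protein that still binds substrate could produce a slow phase or reduced amplitude, but the full time course and residuals should reveal that.

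Timing is the next issue, because RNase H2 can cleave too quickly for manual sampling. Quench-flow provides millisecond resolution, and excess EDTA removes the magnesium needed for catalysis. Heating could break the ribonucleotide linkage chemically, but chelating the metal first suppresses that route, and the no-enzyme control would show any remainder. The inactive-enzyme control helps address contaminating nucleases, while the synthetic marker checks that the product has the expected length.

Then I consider whether band intensity faithfully counts molecules. Cleavage just 5′ of the single ribonucleotide gives one labelled fragment, roughly half the probe's length, which a 20% denaturing gel should resolve easily. Product and intact probe each carry one FAM beside the same bases, and denaturation largely removes brightness differences caused by pairing. With linear scanning and background subtraction, the ratio within each lane should reflect the fraction cleaved regardless of loading.

The substrate itself raises little concern. Excess complement keeps the probe in duplex form, and any competition from spare single strands is covered by the saturation titration. The FAM and C3 spacer sit away from the cleavage site and are identical for both preparations.

I would go ahead as planned, and I'm quite confident that the risk of a misleading comparison is low. The fitted constants should give a sound comparison of the two preparations' single-turnover cleavage rates on this substrate, in this buffer, at 25 °C.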